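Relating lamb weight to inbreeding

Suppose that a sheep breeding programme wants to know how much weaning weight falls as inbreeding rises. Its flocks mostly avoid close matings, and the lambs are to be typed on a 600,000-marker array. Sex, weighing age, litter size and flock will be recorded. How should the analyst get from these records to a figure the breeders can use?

The usual approach is to regress weight on F_UNI from PLINK's `--ibc`, which risks a diluted slope. In called human array data, F_UNI includes scattered homozygosity that contributes variance but little trait signal. Its slope is about var(F_ROH)/var(F_UNI) times that of F_ROH, the share of the genome in homozygous runs longer than 1.5 Mb. The shortfall is greatest in outbred groups. Not every lab finds this pattern, and it is unproven in sheep, so treat F_ROH as a starting point.

**Validate the runs.** Call them with `--homozyg --homozyg-kb 1500`. Confirm that they don't merely span marker gaps, and that lambs from known related parents have roughly the expected totals.

**Calculate the score.** Divide each lamb's summed run length by the sheep autosomal length covered.

**Check the pattern.** Fit each score alone and then both together, always including the recorded factors and allowing for ancestry and relatedness. Dilution predicts similar slope and variance ratios, with F_UNI contributing little jointly. Show both slopes if the outcome conflicts or is imprecise.

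**Choose the estimate.** With sound runs and no clear contradiction, give the breeders the F_ROH slope.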